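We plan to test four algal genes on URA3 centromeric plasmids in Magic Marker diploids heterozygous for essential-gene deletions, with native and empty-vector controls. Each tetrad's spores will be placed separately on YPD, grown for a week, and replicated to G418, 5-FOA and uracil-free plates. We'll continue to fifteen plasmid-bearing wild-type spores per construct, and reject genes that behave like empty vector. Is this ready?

Rejecting whatever resembles a blank is risky when faint growth can hide in a crowd. Bulk Magic Marker plating can miss real rescue, probably partly for that reason. Labs' results vary, so anyone using it should check their negatives by dissection.

Your spores, however, each grow at a known position on nonselective medium. There is no crowd, and even a tiny colony gets its own genotype.

Go ahead as written. Count recurring G418-resistant, Ura-positive, 5-FOA-sensitive spores as rescue, whatever their size. Where none appears and both controls behave, report that the construct does not complement.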